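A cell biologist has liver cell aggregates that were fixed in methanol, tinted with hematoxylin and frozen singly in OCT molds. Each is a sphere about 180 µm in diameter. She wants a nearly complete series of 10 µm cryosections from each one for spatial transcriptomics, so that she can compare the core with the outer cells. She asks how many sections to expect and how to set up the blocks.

A cryostat removes parallel slices of thickness t. The number that contain tissue is the specimen's extent along the direction of advance, divided by t. The setup therefore depends on whether orientation changes that extent or what each slice contains.

For a thread of diameter d and length L, it changes both. Tilting the thread by θ offsets its ends by about L tan θ, leaving roughly (d − L tan θ)/t sections that include its whole length. When L is some thirty times d, about two degrees removes them all. This is why threads wanted in longitudinal series benefit from being re-embedded on a bed of OCT already planed by the blade.

These aggregates are spheres, whose extent is d in every direction. Hence

N ≈ d/t = 180/10 = 18.

At a distance z from the center, a sphere of radius R gives a circular profile of radius √(R² − z²). Neither expression contains an angle. However the aggregate settled, the series will be the same set of circles, growing to 180 µm across and then shrinking. Transferring it to a planed bed could not improve this and would risk losing it. Ordinary mounting is the right choice.

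1. Attach the molded block to the chuck with OCT and allow its temperature to settle.
2. Bring its face parallel to the blade and tighten the head.
3. Pare away spare OCT at the sides so that the sections will be small.
4. Advance toward the stained spot, changing to 10 µm cuts well before reaching it, since one coarse cut could remove much of the sample.
5. Collect from the first sign of cells until they disappear, without overlapping the OCT of neighboring sections.
6. Record the order and any losses.

The widest profiles pass through the center, so they provide the most direct comparison of core and rim.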